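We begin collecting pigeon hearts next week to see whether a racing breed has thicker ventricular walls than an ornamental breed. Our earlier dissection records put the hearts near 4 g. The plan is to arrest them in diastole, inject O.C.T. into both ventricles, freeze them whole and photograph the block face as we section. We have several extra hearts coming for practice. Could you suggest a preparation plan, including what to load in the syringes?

Most people would load an estimated end-diastolic volume, about 1.1 mL here, or retreat to one stroke volume, 0.75 mL. Either can tear the right ventricle in the cold after an uneventful injection. Expansion of the O.C.T. against a stiffening wall is the suspected cause.

Load about 0.38 mL per ventricle instead, which should define the chambers while sparing the wall. Tailor it to each bird by calculating 0.175 × (heart mass in grams)^1.05 mL and halving the answer. Aspirate anything beyond that before cooling.

Start with your extra hearts, as this rule is only loosely validated and may need adjusting for pigeons or your freezing method. Cut them and inspect the right free wall. Decrease the fraction if it has split or let medium out, and search for leaks before topping up a collapsed chamber. Settle on one fraction for both breeds.

Then mount the study hearts straight, photograph every 500 micrometres, and measure intact walls in the final two sections showing the right atrioventricular valve as you approach the apex. Scale by equivalent diameter and interpret the results as relative breed differences.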